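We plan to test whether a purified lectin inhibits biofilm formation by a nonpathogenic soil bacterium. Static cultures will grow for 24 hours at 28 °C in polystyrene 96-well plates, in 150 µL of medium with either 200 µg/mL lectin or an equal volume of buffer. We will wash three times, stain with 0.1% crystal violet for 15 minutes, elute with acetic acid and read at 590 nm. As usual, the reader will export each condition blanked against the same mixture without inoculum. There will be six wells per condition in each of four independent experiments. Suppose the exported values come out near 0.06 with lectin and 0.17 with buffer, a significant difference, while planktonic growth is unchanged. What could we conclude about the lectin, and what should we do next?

My first reading is that the lectin reduces biofilm, since unchanged planktonic growth argues against toxicity and four independent experiments argue against a washing accident. But the gap is only 0.17 − 0.06 = 0.11 absorbance units, and each condition has had a different blank subtracted. Could the gap come from the blanks?

Crystal violet can stain protein, and each lectin well receives 200 µg/mL × 0.150 mL = 30 µg. I would expect an adsorbed monolayer to hold little dye, but aggregates, or precipitates with medium glycans, might hold more. A matched blank corrects for this only if the same deposit forms when bacteria are present. If suspended cells bind the lectin and carry it away in the washes, the blank would overcorrect.

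For example, identical raw readings of 0.22 would export as 0.22 − 0.16 = 0.06 and 0.22 − 0.05 = 0.17. I don't know that this happens, but it could recur in every experiment, so significance cannot exclude it. The unsubtracted readings can.

Could the lectin instead hide biofilm from the stain? That seems unlikely with a small dye in excess. Could it simply coat the polystyrene and hinder attachment, as many proteins do? A buffer control cannot exclude that, so even a real reduction need not involve sugar binding.

For now, I would conclude only that the lectin lowers the blank-corrected signal. My next step is to retrieve the raw readings and compare inoculated wells and blanks separately. If the blanks match, the reduction in stained material is real, and I would repeat with an unrelated protein at the same concentration before calling it specific. If the lectin blank is raised enough to explain much of the gap, I would count attached cells by microscopy instead. I lean toward a real reduction, but too weakly to claim inhibition before seeing those blanks.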